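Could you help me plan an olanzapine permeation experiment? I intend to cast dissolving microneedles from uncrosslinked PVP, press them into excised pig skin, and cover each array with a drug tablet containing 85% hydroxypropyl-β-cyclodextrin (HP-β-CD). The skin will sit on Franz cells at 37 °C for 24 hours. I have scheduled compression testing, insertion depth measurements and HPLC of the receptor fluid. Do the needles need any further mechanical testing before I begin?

Your schedule covers what these needles need. A tablet like yours does cause trouble for a different kind of array. Crosslinked hydrogel needles made from Gantrez S-97, PEG and sodium carbonate are supposed to be withdrawn whole, yet they leave tips in excised pig skin after a day beneath olanzapine tablets containing about 80% or more HP-β-CD. Dry testing misses this, and for such a patch I would recommend PVA/PVP crosslinked with citric acid.

Your needles, however, are the dissolving kind. Their material is meant to stay in the skin, so there is no intact removal to verify. Their mechanical job is to get in, which happens while they are still dry.

Start by measuring needle height before and after compression. Then confirm insertion depth with fresh, dry arrays. Once both are satisfactory, mount the skin, apply the arrays and tablets, and sample the receptor fluid through the 24 hours, correcting for the volume you replace. Go ahead with the experiment as you have planned it.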